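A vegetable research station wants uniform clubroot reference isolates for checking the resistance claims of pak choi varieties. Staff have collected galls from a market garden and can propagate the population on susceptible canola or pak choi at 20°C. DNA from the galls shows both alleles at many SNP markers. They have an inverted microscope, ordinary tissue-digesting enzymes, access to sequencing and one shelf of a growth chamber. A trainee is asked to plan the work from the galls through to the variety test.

Question 1. What should found each isolate, and why?

Use all the resting spores in one intact, washed host cell. A single spore sounds safer, but the great majority of such inoculations fail. One cell delivers thousands and usually establishes. That number does not imply a diverse isolate: the result is typically nearly pure, probably because a single genotype dominates the cell.

Question 2. How is the isolate made?

Propagate on canola, since other hosts and galls taken straight from the field are untested. Harvest at about five weeks, when sections show dense, mature spores without decay, and set aside tissue for parental DNA. Chop the rest into protoplast buffer with 1% cellulase and 0.5% pectolyase. Shake gently for 90 minutes in the dark at room temperature.

Under the microscope, choose spore-filled cells with crisp outlines. They will retain their original shape. Discard leaking cells and any with internal boundaries, which mark clumps. Pass each through clean water drops until no free spores can be seen. Vortex it gently with small beads in 100 µL of water for about 12 minutes. Put the suspension on three six-day-old susceptible seedlings in one pot, and collect galls after five weeks.

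Question 3. When is it ready for testing pak choi?

It is ready once its own purity has been confirmed, because some isolates remain mixed and the evidence comes from one laboratory using Canadian strains. Screen with markers that show both alleles in the parent. Then sequence purified spores from parent and isolate to about 40× or more. Apply the same filters to both, with depth at least 10 and a 5% minor-allele threshold. Divide mixed SNPs by all called SNPs. Accept about 1% or less, and otherwise isolate again. Label it nearly pure, as rare genotypes can go undetected. Challenge the varieties with several isolates per gall, because one gall can hold several races.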